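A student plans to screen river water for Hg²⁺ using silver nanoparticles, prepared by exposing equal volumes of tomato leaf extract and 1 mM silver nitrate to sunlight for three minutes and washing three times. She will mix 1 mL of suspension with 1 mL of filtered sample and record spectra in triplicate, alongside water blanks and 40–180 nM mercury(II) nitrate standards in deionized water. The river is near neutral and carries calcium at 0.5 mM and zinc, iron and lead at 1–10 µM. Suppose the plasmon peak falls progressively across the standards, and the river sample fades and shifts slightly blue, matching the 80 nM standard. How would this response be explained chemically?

I start with what could make the peak both fade and move blue. Mercury(II) is a strong enough oxidant to dissolve metallic silver, and the mercury formed can amalgamate with what remains. Both changes weaken the plasmon, and a mercury-rich surface moves it to shorter wavelengths.

Could the other metals imitate that? They outnumber 80 nM mercury by roughly ten to several thousand times, but calcium, zinc, lead and iron(II) cannot oxidise silver. Iron(III) is borderline in acid, but in filtered, near-neutral water it is hydrolysed or organically bound, leaving far too little free ion to compete.

I also wonder about these ions binding the leaf-derived coating and bridging particles. Calcium is the main candidate, though 0.25 mM after mixing is modest for coated particles. Aggregation sufficient to explain the fading should broaden the band and add absorbance at longer wavelengths, while adsorption alone usually shifts it slightly red. Neither fits the blue shift.

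Masking seems more plausible from river organic matter, which binds mercury and could make deionized-water standards underestimate the total. That would affect the number without changing the mechanism, and a spiked river sample would measure the effect.

I would therefore explain the response as mercury-driven oxidation and amalgamation: Hg²⁺ + 2Ag⁰ → Hg⁰ + 2Ag⁺, with Hg⁰ entering the particle surfaces. The sample screens positive at about 80 nM reactive mercury, or 16 µg/L, with no dilution correction because the standards were mixed identically. That is high for a river and merits confirmation by cold-vapour analysis.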